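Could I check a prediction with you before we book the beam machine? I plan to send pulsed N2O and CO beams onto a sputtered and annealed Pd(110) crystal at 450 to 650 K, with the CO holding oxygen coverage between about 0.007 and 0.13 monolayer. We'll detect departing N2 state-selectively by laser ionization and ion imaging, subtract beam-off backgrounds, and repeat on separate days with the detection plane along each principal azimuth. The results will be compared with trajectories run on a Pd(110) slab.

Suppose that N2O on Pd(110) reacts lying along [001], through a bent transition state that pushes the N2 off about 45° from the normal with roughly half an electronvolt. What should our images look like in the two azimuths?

With the detection plane along [001], you should see two fast lobes at about ±45° from the normal. Along [1−10], expect much weaker signal near the normal, with no inclined pair.

The molecule can point either way along [001], so the lobes should be symmetric. Half an electronvolt gives N2 roughly 1.9 km/s, or 1.3 km/s each along the surface and the normal. Rotating by 90° sends both lobes out of the detection plane, leaving their tails. Any lobe molecules you still catch will project onto the normal at around 1.3 km/s.

Could the leftover oxygen reconstruct the surface? The missing-row phases need roughly a quarter to half a monolayer, and your CO holds you at 0.13 or far less. Dense islands would have to form and dominate the reaction, but dilute oxygen is mobile at these temperatures and continually removed, and N2O decomposes best on bare metal. So the unreconstructed slab is the right comparison, and I'd book the machine.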